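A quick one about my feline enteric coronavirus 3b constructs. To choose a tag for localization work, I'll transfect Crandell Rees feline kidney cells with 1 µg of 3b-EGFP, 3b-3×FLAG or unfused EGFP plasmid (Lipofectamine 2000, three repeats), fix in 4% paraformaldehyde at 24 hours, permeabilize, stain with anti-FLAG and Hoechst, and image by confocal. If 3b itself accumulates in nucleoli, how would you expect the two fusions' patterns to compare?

The obvious expectation is that both fusions go to nucleoli, since they carry the same targeting sequence. You would see enrichment at a few round bodies matching the Hoechst-poor holes in the nucleus, while unfused EGFP spreads through the cytoplasm and nucleoplasm without concentrating there. 3b is small, so even with EGFP's roughly 27 kDa added, getting through nuclear pores should be no obstacle.

What could undo that? I do wonder about using a kidney line for a protein that normally appears in intestinal cells. For that to change your comparison, though, these cells would have to handle one tagged form differently from the other in a way that enterocytes don't. Both constructs go into the same cells, and nucleolar retention generally depends on basic sequences binding RNA and conserved nucleolar proteins that are present across cell types. These are also feline cells. I see no reason for the choice of line to alter which tag you pick.

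The pictures needn't be identical in texture. EGFP reports from throughout the nucleolus, whereas antibody staining can favour the rim of such a dense structure, particularly in the brightest cells. Compare moderately expressing cells, and count a nucleolar rim as enrichment.

The straightforward expectation holds: both fusions should mark nucleoli, with any other pools of 3b broadly shared and the EGFP control diffuse. That agreement would support using either tag, with EGFP the more convenient for imaging.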